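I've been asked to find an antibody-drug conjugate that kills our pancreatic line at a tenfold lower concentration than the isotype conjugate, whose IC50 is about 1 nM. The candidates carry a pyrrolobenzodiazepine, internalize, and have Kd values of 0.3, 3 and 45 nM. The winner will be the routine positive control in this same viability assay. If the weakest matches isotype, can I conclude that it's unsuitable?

My comparator has activity of its own, which can shrink a real difference. In flies, a supposedly dead synaptic blocker can nudge nerve branching, perhaps through leftover activity, making the working version seem less effective.

Here, background killing could well arrive while the weakest binder occupies just 2% of its target. That would matter if I were predicting tumor control, since such a binder can prove best in animals. I'd then advance on binding and internalization and choose through long, reduced-dose xenografts.

But a positive control must separate from isotype in these very plates. Whatever it might do in a mouse cannot change that answer. I'll run the usual titration and reject anything that misses the tenfold margin.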